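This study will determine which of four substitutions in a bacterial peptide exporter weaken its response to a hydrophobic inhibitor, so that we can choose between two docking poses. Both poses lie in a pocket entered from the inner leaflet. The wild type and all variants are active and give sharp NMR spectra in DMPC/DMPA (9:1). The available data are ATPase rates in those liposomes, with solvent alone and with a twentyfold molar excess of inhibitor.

Variants will be scored only after wild-type inhibition is established, since otherwise all could appear insensitive. DMPC/DMPA may hinder this compound's entry, and effective doses can be roughly thirty times those in native-like lipids, despite good spectra. Because that figure may not generalize, we will titrate wild type in both DMPC/DMPA and POPE/POPG (4:1), from equimolar to at least 300-fold. Lipid-to-protein ratio and preincubation will match, and each series will have its own solvent control. We will compare variants, and then poses, in the mixture that allows inhibition at a low dose.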